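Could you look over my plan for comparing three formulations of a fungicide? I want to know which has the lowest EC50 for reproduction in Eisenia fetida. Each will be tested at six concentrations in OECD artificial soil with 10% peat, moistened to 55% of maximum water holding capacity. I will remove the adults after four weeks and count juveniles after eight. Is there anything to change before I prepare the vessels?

Go ahead as planned. A fixed percentage of water holding capacity causes trouble when you compare different soils, because their pores hold that water at different suctions. Those comparisons call for a common suction of pF 1.6 (−40 hPa). All your formulations go into artificial soil with 10% peat, and at 55% it is already at about that value, so you need no retention curve. Count the dosing solution toward the water total, replace evaporation by weighing, and compare the three EC50s with their confidence intervals as usual.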